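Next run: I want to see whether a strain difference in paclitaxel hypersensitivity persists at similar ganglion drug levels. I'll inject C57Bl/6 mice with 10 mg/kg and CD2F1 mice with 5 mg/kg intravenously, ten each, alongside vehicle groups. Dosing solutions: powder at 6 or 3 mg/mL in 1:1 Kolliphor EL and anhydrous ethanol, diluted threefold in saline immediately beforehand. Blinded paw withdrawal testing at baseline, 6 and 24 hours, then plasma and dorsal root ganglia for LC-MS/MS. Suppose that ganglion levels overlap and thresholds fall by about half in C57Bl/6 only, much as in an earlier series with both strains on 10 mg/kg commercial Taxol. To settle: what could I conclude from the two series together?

The formulations are comparable. Threefold dilution gives 2 and 1 mg/mL, so both strains receive 5 mL/kg and the same vehicle load. Commercial Taxol is also 6 mg/mL in roughly 1:1 Kolliphor EL and ethanol, and the vehicle groups will show any effect of the solvent alone.

Could CD2F1 be spared simply because I halved its dose? Ganglia collected at 24 hours could miss a lower early peak. However, CD2F1 also failed to respond at the full 10 mg/kg in the earlier series, so the dose reduction did not create the difference. That series, in turn, left open whether the same dose simply puts more drug into C57Bl/6 ganglia, which the overlapping levels now argue against.

Provided the vehicle groups stay near baseline, I could conclude that C57Bl/6 mice are more susceptible to acute paclitaxel mechanical hypersensitivity, both at equal doses and at similar measured ganglion levels, with either preparation. Overall ganglion accumulation is unlikely to explain this, which points to a difference in how the strains respond to the drug.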